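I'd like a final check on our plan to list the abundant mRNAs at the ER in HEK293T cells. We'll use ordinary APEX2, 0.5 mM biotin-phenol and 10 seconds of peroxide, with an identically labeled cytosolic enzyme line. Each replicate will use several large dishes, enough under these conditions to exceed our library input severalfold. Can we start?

Cytosolic background is the obvious concern on an exposed membrane, but your reference line accounts for it.

Your dose is also a hand-me-down from another application, and such doses can underlabel a new target. Indeed, the 0.5 mM used for proteins limits RNA yield. Scarce samples benefit from 5 mM biotin-aniline, which boosts recovery without the off-target capture caused by 5 mM biotin-phenol.

You probably will collect less RNA than you could. To spoil your list, though, that shortfall would have to starve the libraries, and you have a surplus. At the ER, your conditions give equally good specificity and no narrower transcript coverage. Go ahead with 0.5 mM biotin-phenol as written.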